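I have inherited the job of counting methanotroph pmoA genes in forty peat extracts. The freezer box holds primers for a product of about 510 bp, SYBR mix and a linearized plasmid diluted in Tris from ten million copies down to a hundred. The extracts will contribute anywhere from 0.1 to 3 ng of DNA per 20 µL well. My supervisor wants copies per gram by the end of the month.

First I need to put carrier DNA into the whole master mix: 1 µL of 1 ng/µL salmon sperm DNA per well, giving 0.05 ng/µL, provided my primers don't amplify it.

My instinct with peat is to worry about inhibitors, and I'll test for those separately. But my standards contain hardly any DNA, and at this product length they could be the sluggish ones. Their late crossings would make the peat look several times richer in pmoA, even with a respectable standard curve. Supplementing just the plasmid diluent would leave my weakest extracts mismatched.

The evidence comes from one laboratory and not every mix responds, so I'll try 0, 0.025, 0.05 and 0.1 ng/µL on both ends of the standard series and a few extracts. I'll give LinRegPCR the unsubtracted fluorescence, fit log10 signal over four to six exponential cycles, and compute 100 × (10^slope − 1) for each well. I want the smallest dose at which standards and peat agree, somewhere within 70–110%, with blanks still negative and melt peaks unchanged.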